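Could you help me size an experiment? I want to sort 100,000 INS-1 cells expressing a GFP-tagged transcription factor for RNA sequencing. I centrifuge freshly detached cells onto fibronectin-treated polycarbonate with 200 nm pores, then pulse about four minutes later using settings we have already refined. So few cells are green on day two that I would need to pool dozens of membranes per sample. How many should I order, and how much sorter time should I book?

Switch to alumina-coated membranes and measure your yield again before ordering in bulk. Your present estimate probably reflects poor contact with the pores. Spinning puts cells in place, but four minutes seems too short for them to seal on polycarbonate. Fibronectin is useful when cells grow on it for hours, but you should not count on it here. Pooling would multiply an inefficient step, whereas alumina can raise delivery dramatically.

1. Obtain 200 nm membranes of about 0.6% porosity, and have about 12 nm of alumina added by atomic layer deposition at 90 °C.
2. Set these beside your fibronectin membranes in a pilot, keeping the four-minute interval. The evidence against fibronectin is thin, so this direct check is worthwhile. Add an untreated sample and a pulsed sample with no DNA.
3. Centrifuge about 2,700 cells/mm² for one minute at 200g, and rest each membrane on labelled plasmid at 0.2 mg/ml in water.
4. Use your refined pulses for both surfaces. For reference, a starting programme is 28 V for 200 µs at 40 Hz, in two 40-second trains across a 0.5 mm gap.
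5. Read the label immediately. If little has entered, inspect spare membranes for cell clumps over the next few hours before trying more voltage.
6. Replate a counted number, then determine the GFP fraction and total cells at 48 hours. Efficient delivery can leave fewer cells, apparently through plasmid toxicity, and staining will miss those that floated off. If losses are heavy, test less DNA, accepting that more cells may stay negative.
7. Calculate membranes per sample as 100,000 / (cells per membrane at 48 hours × GFP fraction × sort recovery), scaling the count up for any cells you did not replate.

Repeat the pilot on three separate days. Then estimate sorter time by dividing the total cells to be processed by your facility's event rate.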